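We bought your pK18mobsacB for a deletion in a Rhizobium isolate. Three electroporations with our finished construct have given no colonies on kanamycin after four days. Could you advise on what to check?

My best bet is too little DNA getting in. pK18mobsacB cannot replicate in Rhizobium, so colonies require a rare recombination event, and electroporation often falls short.

Switch to conjugation from E. coli S17-1. Mix washed donor and recipient about 1:1, spot on TY overnight at 28°C, and plate everything on kanamycin plus an antibiotic that stops only the donor. Incubate for up to a week.

Run a replicating control such as pBBR1MCS-2 alongside. If it gives plenty of colonies and your construct gives none, check that the flanks are 500 to 1,000 bp each and match your own isolate. If both fail, suspect delivery or overly harsh selection, and use the lowest kanamycin concentration that stops the parent.

If you must electroporate, use 1 µg of desalted DNA and allow four hours of recovery.

As a last resort, a replicating sacB donor allows longer for recombination, though this Agrobacterium approach may not carry over. Select for a marker between the flanks on sucrose, then confirm backbone loss and replacement by PCR.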